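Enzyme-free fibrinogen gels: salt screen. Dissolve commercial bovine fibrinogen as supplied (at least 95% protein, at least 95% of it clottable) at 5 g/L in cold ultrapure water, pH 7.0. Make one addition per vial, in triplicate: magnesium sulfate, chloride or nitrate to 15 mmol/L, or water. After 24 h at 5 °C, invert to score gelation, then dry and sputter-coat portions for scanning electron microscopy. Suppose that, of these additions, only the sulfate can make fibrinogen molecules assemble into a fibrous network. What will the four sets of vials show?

A dilute protein solution gels when its molecules join into a network that spans the vial and traps water. Long fibers can do this at 5 g/L, whereas separate molecules or compact aggregates leave a liquid that flows on inversion.

Fibrinogen also forms fibers when thrombin cleaves it, so could enzyme carried over from plasma imitate a salt effect? It would have to clot the sulfate vials while sparing the rest. All receive the same protein, and the chloride and nitrate vials contain the same amount of magnesium. Any trace of thrombin will work slowly at 5 °C, while factor XIII normally needs activation and calcium, and none is added. Contamination is therefore an implausible source of a sulfate-specific gel.

The three magnesium sulfate vials should contain soft gels that resist flow on inversion and show a fibrous network by electron microscopy. The chloride, nitrate and water vials will remain pourable, possibly with some haze or sediment, and will dry to films or irregular deposits without a comparable protein network.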